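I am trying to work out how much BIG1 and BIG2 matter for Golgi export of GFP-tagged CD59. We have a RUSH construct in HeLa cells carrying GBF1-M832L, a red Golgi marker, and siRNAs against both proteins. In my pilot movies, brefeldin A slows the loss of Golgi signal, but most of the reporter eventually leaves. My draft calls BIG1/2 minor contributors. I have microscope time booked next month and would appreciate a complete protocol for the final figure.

Hold off on the word "minor". Without BIG1/2 activity, cargo can still escape in tubules that depend on microtubules and appear to skip sorting. Your curves count that escape as successful export, so the essential addition is a comparison with microtubules removed.

1. Prepare four groups: vehicle, brefeldin A, nocodazole, and both drugs. Start 10 µM nocodazole four hours before release and keep it present. Verify that the stacks disperse and that cells given nocodazole alone still export CD59.
2. Release with biotin in the presence of cycloheximide. Add 10 µM brefeldin A then or five minutes later. Your GBF1 variant prevents Golgi collapse.
3. In extra dishes given both drugs, wash out brefeldin A after 60 minutes while keeping nocodazole. Resumed export shows that any block is reversible.
4. Record for two hours, using the red marker to mask all stacks. Quantify arrival separately, since delayed arrival can imitate delayed departure.
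5. Fit F(t) = A·exp(−t/τ) + C from the peak, or from the post-washout peak where applicable. For curves that never fall, report the fraction retained.
6. Compare τ(inhibited)/τ(control) with and without nocodazole over independent experiments. A larger ratio in nocodazole, or a delay that becomes a block, points to a bypass.
7. In cells with microtubules, look for extra tubules and co-release a cargo that normally travels apart from CD59, such as the cation-dependent mannose 6-phosphate receptor. Shared tubules suggest missorting. Mixing has been examined in few cells, so score it in your own.
8. Locate retained CD59 using high-resolution imaging and Rab11, because attached recycling endosomes can lie inside the mask. Expect retention in the trans-Golgi network.
9. Repeat with your siRNAs. Expect slowing rather than arrest, possibly because some protein remains.

Nocodazole is nonphysiological. Describe any defect under it as a role in microtubule-independent export, and do not convert it into a percentage of normal traffic.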